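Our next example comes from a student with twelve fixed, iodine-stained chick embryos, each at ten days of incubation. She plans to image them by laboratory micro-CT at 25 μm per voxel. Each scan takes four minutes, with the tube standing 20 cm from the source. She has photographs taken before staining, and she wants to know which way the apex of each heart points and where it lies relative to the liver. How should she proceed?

You may remember that moist embryos can suffer in a scanner. That happens in submicron work, where tissue sits close to the source for hours and radiant heat can blur or deform layers one cell thick. There we wrap the tube in reflective Mylar, because neither waiting nor software can repair a change of shape.

Now look at her setup. A four-minute scan at 20 cm gives the source very little opportunity to warm anything, and she is looking at whole organs. The ordinary procedure is the right one, and she can leave the tube unwrapped.

First, she supports each embryo in a close-fitting plastic tube, using her usual medium, such as agarose, and seals it against drying. She then fixes the tube firmly to the stage. This deserves most of her care, since a specimen that slips is the likeliest way to lose a scan.

Second, she lets the mount reach the temperature of the cabinet. Meanwhile, she checks that the trunk stays in view through a full turn and that enough X-rays get through the stained tissue.

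Third, she compares two projections taken from the same direction a few minutes apart. If they match, she goes ahead. If they don't, she tightens the mount and waits a little longer.

Fourth, she scans at 25 μm and reconstructs, applying the standard drift correction for any small shift. That works here because the embryo moves as one piece.

Finally, she outlines the heart and liver, using intensity and correcting by hand where they touch, and measures the direction of the apex against the spine. She looks for doubled edges, which suggest movement, and dim organ centres, which suggest incomplete staining. Staining can shrink tissue however briefly you scan, so she also checks the body outline against her photographs. Then she can report her organ positions.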